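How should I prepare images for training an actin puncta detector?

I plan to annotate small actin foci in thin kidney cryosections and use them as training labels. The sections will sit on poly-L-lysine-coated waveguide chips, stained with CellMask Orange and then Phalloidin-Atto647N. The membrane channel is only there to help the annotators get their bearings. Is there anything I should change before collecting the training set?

Best answer: In sections on these chips, CellMask plus phalloidin can produce dense bright surface spots in the actin channel, which your annotators could label as puncta. Your detector would then learn their mistake. The cause is unknown, but phalloidin without the membrane dye does not give these spots. Switching to Atto565 phalloidin won't help, because they occur with that too. Co-staining is fine for recognizing large structures, with single-stain controls and a look at the bare chip. For training images, leave out CellMask and orient your annotators with a nuclear stain.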